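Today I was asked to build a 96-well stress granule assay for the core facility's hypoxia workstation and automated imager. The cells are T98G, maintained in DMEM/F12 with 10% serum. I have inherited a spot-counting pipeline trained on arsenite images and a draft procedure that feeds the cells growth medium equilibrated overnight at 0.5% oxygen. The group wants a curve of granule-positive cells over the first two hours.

The draft deals with dissolved oxygen, but equilibrated DMEM/F12 still holds about 0.5 mM sodium pyruvate. That can prevent hypoxic granules regardless of which equipment removes the oxygen. I could get a flat curve from a perfectly good pipeline, and the arsenite images would give me no warning.

I will therefore rinse the wells an hour early and feed them high-glucose DMEM with glutamine, 10% serum and no pyruvate. Any medium I equilibrate in the workstation must be that same recipe, or I will put the pyruvate straight back.

I cannot assume T98G behaves this way, given how slight the evidence is. My first plate will carry growth medium, the new recipe, and the new recipe plus 1 mM pyruvate, in triplicate, with a twin plate in normoxia. The last two media isolate pyruvate's contribution.

I will fix before cells meet room air, because granules fade within 15–30 minutes. The imager should score cytoplasmic spots sharing TIAR and G3BP2 across about ten fields and at least 100 cells per well.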